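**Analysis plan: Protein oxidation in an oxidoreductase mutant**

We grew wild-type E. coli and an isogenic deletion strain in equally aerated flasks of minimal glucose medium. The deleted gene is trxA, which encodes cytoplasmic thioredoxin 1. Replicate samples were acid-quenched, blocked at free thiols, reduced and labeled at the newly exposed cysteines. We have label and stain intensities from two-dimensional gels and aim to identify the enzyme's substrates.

**Rationale.** A hurried analysis modeled on a DsbA screen would seek lost label and distrust the aerated cultures, and both choices would be wrong here. Filled, sealed tubes help when the missing enzyme makes disulfides, because background oxidation in air can replace its activity. Thioredoxin removes disulfides. Its substrates accumulate in oxidized form in the mutant, so aerobic oxidation supplies our signal and restricting oxygen would weaken it. We will use the flask samples as collected.

**Calculation.** We will scale label and stain to several abundant spots confirmed to be unaffected by the deletion, excluding redox enzymes such as AhpC. For each spot, we will calculate label per protein and divide the mutant value by the wild-type value. Increases of at least 1.5-fold that recur across replicates will define candidates.

**Interpretation.** We will identify those proteins and check for cytoplasmic localization and conserved cysteines. Increased oxidation may be indirect, so candidates will need confirmation. Unchanged proteins will not be ruled out, because other cytoplasmic reductases can compensate for thioredoxin 1.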